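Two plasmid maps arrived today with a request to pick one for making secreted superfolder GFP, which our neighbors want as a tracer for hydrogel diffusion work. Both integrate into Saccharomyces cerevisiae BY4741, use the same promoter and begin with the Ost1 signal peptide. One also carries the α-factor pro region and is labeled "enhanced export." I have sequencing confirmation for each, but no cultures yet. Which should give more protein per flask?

My pick is the shorter construct, provided its junction preserves signal peptidase cleavage. The label is accurate only about leaving the endoplasmic reticulum, where ordinary bulk flow is probably fast enough anyway. What the pro region really offers this GFP is help crossing into that compartment after translation. With Ost1 feeding the chain in during translation, there is little left to rescue.

There is also a cost. BY4741 has working Vps10, which reroutes GFP from the Golgi to the vacuole, and the hybrid is more vulnerable. It might deliver only about a third as much, though that size is inferred. I would view it differently in Pichia pastoris, where vacuolar GFP is negligible and the hybrid is a good option.

Not every lab sees the same ordering, so before scaling up I'll blot pellets and supernatants from single-copy integrants of both, checking band size too. Should the neighbors later want another color, I'll reopen the question and measure yield and processing for Ost1 alone, the hybrid and the entire α-factor leader.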